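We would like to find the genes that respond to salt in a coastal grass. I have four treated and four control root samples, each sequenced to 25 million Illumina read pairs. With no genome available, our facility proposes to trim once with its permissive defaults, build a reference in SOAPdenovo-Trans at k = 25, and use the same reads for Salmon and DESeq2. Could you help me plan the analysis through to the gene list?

Prepare two sets of reads, one for assembly and one for counting. A salt-responsive gene missing from the reference never gets tested, and permissive trimming can roughly halve conserved gene recovery with the proposed assembler and k.

1. Ask whether the facility can use Trinity or Trans-ABySS. I would default to these, and their completeness usually benefits a little from permissive trimming.

2. Begin the assembly set by running Rcorrector on raw reads. Keep the originals, particularly if the grass is polyploid, because true differences between copies can be corrected away.

3. If SOAPdenovo-Trans stays, insist on Trimmomatic adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. Correction cannot substitute for this. Warn the facility that a loss approaching one quarter of the reads is acceptable.

4. Have them assemble that strict set at k = 21, with multiple k-mers, and in Trinity. SOAPdenovo-Trans can be at least as complete under those conditions, but rankings vary, and combining k-mers can yield shorter or less accurate transcripts.

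5. Include treated and control libraries so that induced genes are represented. Compare a pooled assembly with individual assemblies that are merged and clustered, looking at both complete and duplicated BUSCO genes.

6. Test both trimming regimes with the selected assembler, as Q15 has been checked on little data. Use BUSCO, complete open reading frames and the share of reads mapping back. Three weak scores, especially alongside raised GC, should prompt an adapter search and tighter trimming before anyone blames depth.

7. Quantify each sample in Salmon using lightly trimmed reads. Strict trimming loses mappable reads here, and correction adds little. Summarize transcripts to genes or clusters, then test salt against control in DESeq2.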